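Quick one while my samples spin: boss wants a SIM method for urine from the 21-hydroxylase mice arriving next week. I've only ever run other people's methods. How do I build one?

Run full scan first, then build the SIM method from what you see. Copy your lab's urinary steroid method, keeping its hydrolysis, MO-TMS derivatization and oven program, and scan about m/z 50 to 800. Use standards and wild-type urine this week, then pooled mutant urine before finalizing, keeping the sexes separate.

Don't copy the human target list. Mouse adrenals essentially lack 17-hydroxylase, so you can't rely on pregnanetriol. Progesterone accumulates and is extensively hydroxylated, so in both sexes target tetrahydroprogesterone with three additional hydroxyls (tentatively at 6, 11 and 16). Look for a mutant-enriched peak at the calculated m/z 683, 652 and 562. Tetrahydrocortisol shares these ions, so check the whole spectrum and retention index. Use reduced tetrahydrocorticosterone as support only in females, since it can be undetectable even in wild-type males.

For each target and your internal standard, record the retention time and choose one strong, distinctive quantifier ion and two qualifiers. Favor higher masses and avoid 73, 147, 207 and 281, which are common to silyl derivatives or bleed. Group the ions into time windows, switching in gaps between peaks. Around 8 to 12 ions per window at 25 to 40 ms each is a good start, aiming for at least 10 points across each peak.

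Then run a blank, a six-point calibration and spiked urine. Set qualifier ratios from the standards, starting at ±20% relative, and check that they hold in urine. Without a standard for the marker, use mutant urine and call results tentative and semiquantitative. Include a pooled QC in every batch and report the marker per creatinine, adding precursor-to-product ratios where measurable.

If time runs short, run the first samples in full scan, which also preserves unexpected metabolites. Recheck your windows whenever the column is trimmed.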